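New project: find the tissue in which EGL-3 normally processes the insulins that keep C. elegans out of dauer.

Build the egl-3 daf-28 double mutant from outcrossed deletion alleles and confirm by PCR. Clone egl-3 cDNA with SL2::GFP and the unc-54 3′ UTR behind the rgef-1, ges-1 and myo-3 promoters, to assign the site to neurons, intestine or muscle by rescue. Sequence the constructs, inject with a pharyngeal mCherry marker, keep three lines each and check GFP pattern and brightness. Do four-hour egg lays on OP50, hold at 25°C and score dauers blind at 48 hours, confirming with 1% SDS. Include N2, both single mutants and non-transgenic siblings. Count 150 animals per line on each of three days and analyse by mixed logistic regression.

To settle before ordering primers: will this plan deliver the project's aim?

Dauer frequency reflects the total insulin signalling an animal receives, and secreted insulins carry no record of where they were processed. I therefore need to ask whether a tissue could rescue even if EGL-3 normally did nothing there.

I think it could. EGL-3 is a convertase that acts within the secretory pathway, and insulin genes are expressed in several tissues, including neurons and intestine. A multicopy array could supply enzyme to cells that normally have little, letting them mature enough local precursor to prevent dauer, although results on such rescue are mixed, and for some phenotypes only particular neurons work. Those animals would look just like animals rescued at the true site. Rescue by neurons alone would be suggestive, given EGL-3's largely neuronal expression, but overproduction throughout the nervous system could still compensate for a contribution normally made elsewhere. Nothing in the plan removes the enzyme from a tissue while leaving the others intact.

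The GFP check does not close this gap, because it shows where the chosen promoter drives the transgene. It should help catch stray intestinal expression associated with the unc-54 3′ UTR, but three correctly expressing lines could all give the same misleading rescue.

Other concerns seem smaller. Both genes are on chromosome V, so the double requires a recombinant, which PCR can confirm. Slow growth could resemble arrest at 48 hours, but SDS resistance separates dauers from delayed larvae. The single mutants and non-transgenic siblings will show whether losing egl-3 adds enough dauer formation to measure rescue.

I am fairly sure that the plan risks mistaking a tissue where EGL-3 is sufficient for the one where it normally works. Before ordering primers, I would make one change: base the assignment on tissue-specific deletion of endogenous egl-3 in the daf-28 background, using a floxed allele and Cre drivers with verified tissue-restricted excision, and keep rescue as supporting evidence. The tissue where deletion raises dauer formation towards the double mutant's level would be the likely normal site, although insulin cleavage itself would remain an inference.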